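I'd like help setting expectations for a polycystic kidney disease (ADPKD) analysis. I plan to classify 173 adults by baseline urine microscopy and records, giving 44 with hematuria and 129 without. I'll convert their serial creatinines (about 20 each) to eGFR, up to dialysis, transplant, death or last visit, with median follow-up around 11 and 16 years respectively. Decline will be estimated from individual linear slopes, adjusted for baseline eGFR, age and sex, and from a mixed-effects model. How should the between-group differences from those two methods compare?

The two differences should agree in direction and be similar in size, provided the mixed model has random slopes and lets the same covariates affect decline. Its confidence interval will probably be somewhat narrower.

With about 20 creatinines over a decade or more, most patients' slopes are well determined. The individual-slope method weights everyone equally, while the mixed model pulls poorly determined slopes towards the group mean. With records this long, it has little pulling to do, and any discrepancy will come mainly from the few short records.

The earlier exit of the hematuria group could matter if patients left before their decline was measurable, or because of deterioration that the creatinines never captured. Here they still contribute a median of 11 years, and dialysis or transplant generally follows a recorded fall in eGFR. Those patients keep their slopes in the first analysis, and the mixed model accommodates dropout that depends on observed values. Shorter follow-up is a natural consequence of faster decline and is unlikely to manufacture a difference in either analysis.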